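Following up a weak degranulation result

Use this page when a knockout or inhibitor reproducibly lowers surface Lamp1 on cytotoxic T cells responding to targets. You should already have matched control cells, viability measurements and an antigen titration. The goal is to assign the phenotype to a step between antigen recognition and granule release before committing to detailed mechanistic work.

Most people first add PMA and ionophore and blame the granules if nothing recovers. However, the drugs leave the need for integrin-mediated contact in place.

1. Measure Lamp1 and CD69 at 90 minutes with nothing, drugs (10 ng/mL PMA, 1 µM A23187), targets, and both. CD69 can be strong while secretion stays modest.
2. Take the drugs-only Lamp1 value away from the combined value. Selective loss of the remainder suggests failed contact. Reduced drugs-only secretion suggests the release machinery, if controls respond clearly.
3. Include 10 µg/mL LFA-1 blocker and its isotype. Other groups' results vary, so verify the dependence here. Targets lacking ICAM-1 may engage other integrins.
4. Count conjugates by flow as a fraction of all T cells, because imaging established pairs misses cells that never attached.
5. Compare beads carrying peptide-MHC with and without ICAM-1. Coat both onto one bead, since separate beads give no boost.
6. If pairing or the boost fails, assay ICAM-1 adhesion and pulling on DNA tension probes, which can fail separately. Study granules once contact proves sound.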